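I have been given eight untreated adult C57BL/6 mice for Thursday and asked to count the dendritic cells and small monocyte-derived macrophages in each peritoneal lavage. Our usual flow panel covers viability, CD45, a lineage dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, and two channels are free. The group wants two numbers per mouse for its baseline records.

My first thought is to call everything CD115+ a macrophage. But among F4/80-low MHCII+ cells, the CD115+ CD11c+ subset mixes macrophages with apparent conventional dendritic cells (cDCs). Each cDC I misfile would make both numbers wrong. CD64 will not separate them and CD206 does so incompletely, so a free channel goes to intracellular RELMα, which marks the monocyte-derived cells.

I will surface stain cold to preserve CD115, then fix, permeabilize and stain RELMα, setting its threshold with an identically processed fluorescence-minus-one control. From live CD45+ lineage-negative singlets, I will remove F4/80-high macrophages and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for the F4/80-low MHCII+ cells.

CD115− CD11c+ cells count as cDCs, and CD115+ CD11c− cells count as macrophages whatever their RELMα. Among the double positives, RELMα+ cells join the macrophages and RELMα− cells join the cDCs. I need that split for every mouse.

The supporting evidence is limited, so I will inspect Ly6C in the RELMα− double positives. Any positive cells are probably maturing monocytes.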